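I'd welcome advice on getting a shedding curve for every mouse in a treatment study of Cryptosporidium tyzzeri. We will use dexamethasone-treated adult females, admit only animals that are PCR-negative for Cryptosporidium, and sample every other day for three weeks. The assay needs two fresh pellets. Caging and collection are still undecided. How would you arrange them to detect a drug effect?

Pre-existing infection is the obvious concern with a natural mouse parasite, but your entry screen addresses it. The subtler issue is that wanting individual records invites keeping subjects individually. A requirement lasting minutes then governs their whole existence, and may reshape the process being recorded.

For you, that could mean flattened control curves and a missed drug effect. In similarly immunosuppressed mice with C. parvum, solitary housing leaves about four in ten without detectable shedding, compared with fewer than one in ten in groups, and output is much lower. The effect is unexplained, so its extension to your species is a possibility to check.

Avoid the risk of weakening infection by housing in fours and separating only to sample. Mark each mouse, give it about ten minutes in a clean beaker, and return it once you have the pellets. Keep group size equal between arms, without assuming that pairs would do as well. Randomize by cage and include cage in the analysis. Base your numbers on a pilot in that housing, adding some singly housed controls if you want to learn whether isolation matters for C. tyzzeri.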